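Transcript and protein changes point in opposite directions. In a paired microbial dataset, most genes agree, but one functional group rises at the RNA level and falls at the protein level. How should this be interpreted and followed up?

A whole functional group moving together suggests a shared cause, but rule out timing and extraction before claiming post-transcriptional regulation. I would consider these in order:

1. The protein is being lost and transcription is compensating. Damaged or cofactor-starved proteins can be degraded while feedback induces their genes. Test stability with an isotope pulse-chase or translation shutoff.
2. The two measurements reflect different moments. RNA responds in minutes, while protein may still reflect earlier repression. A time course spanning two or three doublings should show it catching up. If you harvested within a doubling or two of a stationary inoculum, the control may instead have inherited extra protein. Even with each starter in its own test medium, the control's can induce the same genes more strongly in stationary phase. This depends on your conditions, so measure those proteins in both starters, or repeat after eight to ten exponential doublings.
3. The proteins have left the fraction you measured. Suspect this first for membrane, secreted or aggregation-prone proteins, and check a whole-cell SDS lysate, the insoluble pellet and the medium.
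4. Translation is repressed, perhaps by a small RNA or RNA-binding protein. Compare transcriptional and translational reporters, or use ribosome profiling.

Before doing bench work, confirm that both changes are statistically supported, that several unique peptides agree for each protein, and that imputed values are not driving the decline. Check whether the group is just one operon, which would make it a single regulatory observation.

Then follow two or three representatives over time by RT-qPCR and western blot or targeted mass spectrometry, using whole-cell lysates. That tests timing and extraction together. If the divergence persists, move on to degradation and translation.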